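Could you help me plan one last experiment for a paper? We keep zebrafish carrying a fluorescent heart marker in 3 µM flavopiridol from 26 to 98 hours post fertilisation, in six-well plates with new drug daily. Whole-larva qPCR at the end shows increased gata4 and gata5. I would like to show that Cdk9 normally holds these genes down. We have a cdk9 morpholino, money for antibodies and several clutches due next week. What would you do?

Spend those clutches on early harvests first, because your genes may initially go down. By your endpoint, fish can have normal polymerase II Ser2 phosphorylation and surplus Cdk9 despite daily dosing, and an earlier gata4 deficit can have become an excess.

1. Freeze drug and vehicle siblings for RNA and protein at 28, 32, 50, 74 and 98 hours post fertilisation.
2. Buy antibodies against phospho-Ser2, total polymerase II, Cdk9 and a loading control, and blot every stage.
3. Correct phospho-Ser2 for total polymerase, then compute treated over vehicle at each age. Values drifting back to one point to adaptation.
4. Base your claim on qPCR from the first stage with a value distinctly below one. Distrust later flips even if phosphorylation stays low, since human cancer cells on other CDK inhibitors can show such rebounds within a day.
5. Use the morpholino as a cross-check, but quantify Cdk9 protein. Unchanged expression means little if most of it survives.

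Keep the conclusion to whole larvae, as the heart may behave differently and direct regulation is unproven.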